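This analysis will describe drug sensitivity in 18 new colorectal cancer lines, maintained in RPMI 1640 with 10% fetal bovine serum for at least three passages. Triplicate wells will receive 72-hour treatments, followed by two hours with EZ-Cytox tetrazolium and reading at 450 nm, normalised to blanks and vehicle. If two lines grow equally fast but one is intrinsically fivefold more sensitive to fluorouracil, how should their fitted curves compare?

Let's start with what we measure. The 450 nm signal reflects dye reduction by living cells, and dividing by each line's own vehicle signal removes baseline differences in metabolic activity. Equal growth rates also give both lines a similar number of divisions during the 72 hours, removing a major source of false sensitivity differences.

We might worry about unnoticed mycoplasma, which can reduce tetrazolium and alter pyrimidine metabolism. To erase or reverse a fivefold difference, though, it would need to be substantial and affect the lines unequally in the right direction. Nothing here suggests infection, so a routine PCR test is sensible but our prediction stands.

We should also allow that cells arrested by fluorouracil can keep reducing dye. That can raise the lower plateau, but it would have to differ greatly between the lines to hide the separation in the doses at which inhibition begins.

So we expect the sensitive line's curve to lie to the left, with a fitted half-maximal concentration roughly one fifth of the other's, a shift of about 0.7 log10 units. Both curves should start near 100%, with the sensitive line showing lower viability at intermediate doses.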